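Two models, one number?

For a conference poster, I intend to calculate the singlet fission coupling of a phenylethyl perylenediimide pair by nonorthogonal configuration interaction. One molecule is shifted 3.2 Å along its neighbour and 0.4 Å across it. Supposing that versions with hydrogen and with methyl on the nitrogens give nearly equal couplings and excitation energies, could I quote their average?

Best answer: Excitation energies arise mainly within each dye core, whereas the fission coupling arises between neighbours and is sensitive to their side chains. In your particular stack, hydrogen and methyl both fall about 40% short of the phenylethyl coupling despite giving good energies, so their average falls short too. Lost contacts between chain hydrogens and the opposite π core are the suspected reason. Retaining ethyl gets you within about a tenth at these slips, while other slips call for a full-chain comparison. Recalculate with ethyl on each nitrogen and put that number on the poster.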